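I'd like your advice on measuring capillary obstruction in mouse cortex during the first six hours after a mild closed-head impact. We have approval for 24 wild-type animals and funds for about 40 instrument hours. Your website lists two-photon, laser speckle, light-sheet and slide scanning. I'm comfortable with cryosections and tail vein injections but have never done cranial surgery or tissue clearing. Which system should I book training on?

Book slide scanning, which suits your skills and budget and avoids surgery that can itself obstruct capillaries.

- Use six mice each at 1, 3 and 6 hours, plus six shams.
- Inject fluorescent tomato lectin intravenously (100 µl, 1 mg/ml) five minutes before collection to mark perfused vessels.
- Immersion-fix the brains, since perfusion can dislodge plugs.
- Stain 20 to 30 µm cryosections for CD31 and measure the lectin-negative fraction of capillary length, blinded. Add CD41 and Ly6G to identify plugs.
- Allow roughly 4 hours for training, 6 for optimisation and 30 for scanning.

Two-photon is better for brief stalls, if a collaborator can prepare thinned-skull windows. Light-sheet gives whole-cortex maps but requires clearing, and laser speckle cannot resolve capillaries.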